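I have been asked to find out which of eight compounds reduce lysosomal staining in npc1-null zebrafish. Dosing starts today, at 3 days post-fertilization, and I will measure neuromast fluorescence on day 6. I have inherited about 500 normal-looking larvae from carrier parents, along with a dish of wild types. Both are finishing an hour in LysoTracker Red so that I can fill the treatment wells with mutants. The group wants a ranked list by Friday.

My ranking depends on today's picks, because any healthy sibling I plate could later pass for a rescue. Straight out of the stain, mutants will be barely brighter than the rest. I will therefore rinse three times and give everything two hours in clean egg water in the dark incubator. When the wild types have dimmed, I will plate only larvae whose olfactory placodes still glow strongly. Far more than 125 would suggest incomplete washout. This sort has had little validation, so I will genotype apparent rescues before ranking any compound.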